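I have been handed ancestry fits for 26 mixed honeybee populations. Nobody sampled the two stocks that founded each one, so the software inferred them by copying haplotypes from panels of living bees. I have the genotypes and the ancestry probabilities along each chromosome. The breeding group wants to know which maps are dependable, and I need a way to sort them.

The model tells founding stocks apart only through their donors. Across real populations, then, Fst between stocks may say almost nothing about expected accuracy. I need the panel contrast, Rst. I'll assign segments to their likeliest stock, a or b, estimate each stock's Fst (F) to every panel p, and average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over panels. Among fits with comparable panels, I'll suspect the lowest scorers of overconfidence. Rst is a modest guide with limited testing, so I'll check it on simulated mixtures, withholding the true founders from the donors.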